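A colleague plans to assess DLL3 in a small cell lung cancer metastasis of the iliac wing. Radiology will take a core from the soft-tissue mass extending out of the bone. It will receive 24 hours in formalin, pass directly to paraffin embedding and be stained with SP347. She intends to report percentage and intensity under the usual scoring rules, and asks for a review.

DLL3 slides from bone metastases often come from tissue softened in acid before cutting. That matters when exposure is long, since 24–48 hours in Sakura TDE30 weakens true staining in cell blocks and, on limited descriptive evidence from one line, can generate false membranous staining. Such processing would call for comparing decalcified and undecalcified halves of negative and low-positive controls. Her core, however, is soft tissue that goes from formalin to paraffin without any decalcifier, so the concern does not apply. She should proceed with routine controls and score it as planned.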